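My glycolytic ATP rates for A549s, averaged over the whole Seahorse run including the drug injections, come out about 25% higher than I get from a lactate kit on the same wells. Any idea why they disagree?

Most likely the Seahorse figure includes things that aren't lactate, and 25% is a fairly modest gap between these methods. I'd check these in order:

- The calculations may not match. The Mookerjee method includes glycolytic ATP from pyruvate that gets oxidised, so compare glycolytic proton efflux with lactate instead. Integrate over time rather than averaging readings, and use the final well volume, including injections.
- Some acid has other sources. Respiratory CO₂ needs subtracting, especially after FCCP, and the default correction is approximate. Exported pyruvate also counts, and FCCP or monensin can shift protons out of cells. See whether dropping the first reading after each injection narrows the gap. If you used monensin after respiratory inhibitors, that step can show apparent glycolysis even without sugar, so gauge it in identically treated glutamine-only wells.
- The buffer factor may be wrong, which scales every rate. Measure it by titrating your actual medium with HCl.
- The kit may read low. Make standards in assay medium containing the drugs, check spike recovery, and deproteinise promptly, since released LDH can interfere.

The quickest way to separate these is to stop parallel wells at the start, after baseline and after each injection, then compare lactate gained with protons released in each interval. A constant percentage gap points to calibration or the kit, one that tracks OCR points to CO₂, and one appearing after a particular drug points to other acid. For any interval that still disagrees, trust the spike-validated lactate.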